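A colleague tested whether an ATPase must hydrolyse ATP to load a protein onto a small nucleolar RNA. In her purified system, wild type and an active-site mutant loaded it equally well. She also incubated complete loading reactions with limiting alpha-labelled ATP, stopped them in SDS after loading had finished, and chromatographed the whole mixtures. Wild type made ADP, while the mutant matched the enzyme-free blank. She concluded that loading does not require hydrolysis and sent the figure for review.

The SDS stop means that she counted enzyme-bound ADP along with free ADP. Rescue can mislead when a supposedly dead enzyme splits one ATP and keeps the products, as RIOK1 D324A appears to do, because phosphate-release assays can miss that event. Her measurement would have exposed a single turnover in the working complex, and the mutant showed none while still loading the protein. The usual interpretation therefore holds. Hydrolysis is dispensable for loading under these conditions, and the figure can go forward as drawn.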